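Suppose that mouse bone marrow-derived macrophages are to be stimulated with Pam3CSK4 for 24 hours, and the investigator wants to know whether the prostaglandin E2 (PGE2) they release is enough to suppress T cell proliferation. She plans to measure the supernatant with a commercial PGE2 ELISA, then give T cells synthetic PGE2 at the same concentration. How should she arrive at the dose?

She should validate the number before matching it. With these cells and this stimulus, one kit sold as PGE2-specific can read notably above liquid chromatography with tandem mass spectrometry (LC-MS/MS). Detection of related lipids and differences in calibration are both possible reasons. A dose copied from the plate could thus exceed what the macrophages made. Because results differ between laboratories, she needs her own comparison.

She divides three or four stimulated supernatants between the methods. She also includes supernatant from stimulated, indomethacin-treated cells, with and without a verified PGE2 spike near her sample level. Samples are snap-frozen at once. For LC-MS/MS, she adds 2.1–2.9 ng of PGE2-d4 per mL before extraction, confirms chromatographic separation from PGD2, which has the same mass, and reads the PGE2/PGE2-d4 ratio against a standard curve run alongside.

The spike matters because neither method has been shown to be the more accurate here. Any method that misreads it is recalibrated with verified PGE2 in matching medium and retested. Once both read it correctly, she keeps ELISA if the samples agree, and takes her dose from LC-MS/MS if ELISA stays higher.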